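Does finding more of something mean that more is being made? In the developing mouse brain, support cells called astrocytes often sit in sister pairs, as if newly divided. But pairs stay common after division has all but stopped, probably because older sisters are slow to part.

Finding less is just as ambiguous. To measure bacterial survival inside immune cells, researchers kill outside bacteria with an antibiotic and count the rest. A strain good at getting out alive then seems bad at surviving. Any such census records how long things stay, along with how many turn up.

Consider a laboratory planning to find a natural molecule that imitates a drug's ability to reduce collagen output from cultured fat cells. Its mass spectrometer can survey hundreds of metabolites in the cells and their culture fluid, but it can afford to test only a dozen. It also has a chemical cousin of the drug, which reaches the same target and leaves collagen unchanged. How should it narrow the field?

The survey of the cells is a census too. An abundant metabolite may be lingering, like the astrocyte pairs, and a scarce one may be departing, like the bacteria. Backing the biggest gains risks throwing away a secreted messenger. The fluid could reveal it, but dilution may leave a signal so faint that software omits it.

A metabolite that diminishes inside treated cells can nevertheless imitate the drug, possibly because it is being exported. The evidence is slender, and many decreases will just mean greater consumption or less synthesis. The laboratory should therefore compare drug, cousin and solvent alone before collagen changes, and rank highest whatever only the drug alters, upward or downward. It should then measure each candidate in the raw data from the fluid, with no minimum signal, and promote those that rise. The best dozen go onto fresh cells at several doses, with both collagen and cell survival measured.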